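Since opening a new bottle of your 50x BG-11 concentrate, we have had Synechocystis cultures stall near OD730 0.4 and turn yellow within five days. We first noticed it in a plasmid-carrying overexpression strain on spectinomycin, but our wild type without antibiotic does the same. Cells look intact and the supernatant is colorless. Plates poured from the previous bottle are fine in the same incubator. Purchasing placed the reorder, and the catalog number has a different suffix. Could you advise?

The most likely explanation is that the new bottle is the nitrate-free formulation, usually called BG-11₀, intended for nitrogen-fixing strains. Synechocystis cannot fix nitrogen, so it grows briefly on carryover and reserves, then stalls and yellows while remaining intact. Please check the label or formulation sheet for sodium nitrate, which should be 1.5 g/L at working strength, or 75 g/L in a complete 50x concentrate.

To confirm, split a yellow culture and add sterile sodium nitrate to one half at 17.6 mM, using 10 mL per liter of a 150 g/L stock. Regreening within two or three days indicates nitrogen starvation. You can then keep using the bottle with that supplement, or have purchasing reorder the original catalog number, including its suffix.

If nitrate does not help, check the dilution and whether this version requires other separate additions, particularly phosphate, magnesium sulfate or iron. Compare wild type in the new medium and in known complete liquid BG-11, since plates are an imperfect control. If the label lists a complete formulation and only the new medium fails, send us both catalog numbers and the lot number so we can investigate a replacement.

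Restart experimental cultures from your healthy plates, and set aside data from the affected flasks, because starvation substantially changes gene expression.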